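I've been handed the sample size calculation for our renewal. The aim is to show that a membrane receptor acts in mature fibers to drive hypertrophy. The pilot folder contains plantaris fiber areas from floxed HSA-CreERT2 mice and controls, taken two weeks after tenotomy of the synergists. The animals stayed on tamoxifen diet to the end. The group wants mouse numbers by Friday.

My first impulse is to plug in the pilot difference, but what does it measure? Tenotomy wakes satellite cells, and their daughters start using the actin promoter as they mature. On that diet, they could have lost the receptor before ever joining a fiber. Failed fusion can cost most of the growth, so the effect in mature fibers might be much smaller than the pilot suggests. More mice on the same diet wouldn't resolve that.

I'll budget around a different schedule: five daily injections, a fortnight for clearance, then tenotomy with ordinary food and no further drug. I'll borrow the pilot's between-mouse variance provisionally and power for the smallest difference in growth we would care about.

Fusion will bring some receptor back, and I need to measure that. I'll include unoperated mice to establish deletion, and sections for in situ hybridization. If plenty of transcript returns within fibers, a null result won't settle the aim.

The case for progenitor deletion is thin, and findings elsewhere conflict. I'll add day-5 animals on both schedules to genotype sorted myogenic cells, including those already differentiating.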